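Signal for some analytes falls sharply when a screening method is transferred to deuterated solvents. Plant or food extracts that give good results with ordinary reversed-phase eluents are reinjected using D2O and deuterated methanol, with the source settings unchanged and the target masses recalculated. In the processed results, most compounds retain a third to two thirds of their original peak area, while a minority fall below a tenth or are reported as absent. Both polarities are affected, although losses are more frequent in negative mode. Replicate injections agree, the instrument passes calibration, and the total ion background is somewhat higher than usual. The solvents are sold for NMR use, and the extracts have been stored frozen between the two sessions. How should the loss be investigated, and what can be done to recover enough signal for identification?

The near-total losses are most likely ions that the processing has missed, while the general decline probably combines incomplete exchange with suppression by impurities in the NMR solvents. Start with the raw spectra of several missing compounds, widening the retention window and summing every isotopologue from the unlabelled mass to several units above the prediction. If any are long-tailed surfactants that normally elute in a final methanol hold, search back to just before the gradient ends, as these can elute several minutes earlier in deuterated eluents. If the area returns, the problem is exchange or processing.

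The causes to consider, in order, are these:

- The target masses may be wrong. With n exchangeable hydrogens, [M+D]+ lies (n+1) × 1.0063 Da above [M+H]+, but [M-D]- lies only (n-1) × 1.0063 above [M-H]-, an easy error in negative mode. Some flavonoids also exchange at carbon. Search a range of counts and relax isotope-pattern filters.
- Incomplete exchange may be splitting the signal. At 95% deuteration, ten labelled sites leave only 60% in the fully exchanged peak. Equilibrate longer, cap reservoirs, use deuterated additives and redissolve extracts in deuterated solvent.
- Solvent impurities may be suppressing ionisation, as the higher background suggests, because NMR grade does not guarantee low salt content. Look for increased sodium adducts and compare a standard infused in each eluent. Try another lot, or replace the methanol with LC-MS acetonitrile, which needs no deuteration but alters retention.
- Additive levels or source conditions may be unsuitable. Match the original additives, then retune voltage, gas flow and temperature in the deuterated eluent, lowering the voltage if negative mode is unstable.
- Some analytes may have degraded or precipitated in storage. Warm and mix an extract, then rerun it with ordinary eluents beside a fresh standard. If it is still low, re-extract.

A remaining twofold loss rarely prevents identification. For weak compounds, inject two to three times more, provided matrix suppression does not cancel the gain, and use targeted MS/MS with longer accumulation. Failing that, collect the peak using ordinary eluents, dry it and infuse it in deuterated solvent, since the deuterated run need only supply the exchange count.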